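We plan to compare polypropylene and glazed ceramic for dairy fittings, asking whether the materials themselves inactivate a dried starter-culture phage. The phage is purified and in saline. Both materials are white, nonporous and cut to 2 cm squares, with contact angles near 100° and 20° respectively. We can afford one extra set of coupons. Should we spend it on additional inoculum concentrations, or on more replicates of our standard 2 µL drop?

Your two groups would differ in how much surface the dose occupies, as well as in what that surface is made of. If a response depends on local abundance, such a difference pushes every replicate the same way, and repetition only makes the misleading answer more precise.

Expect footprints of about 2.5 mm² on polypropylene and 12 mm² on the glaze. On bare glass, virus spread over ten times the area survives roughly a fifth as long. Extending that to your materials is a suspicion, but if it holds, the ceramic will seem to inactivate phage merely because it wets well.

Spend the coupons on concentrations, chosen so that infectious units per wetted area match across materials. Measure the real footprints from scaled photographs, then set each concentration to target density × footprint / drop volume. The ceramic will need a suspension nearly five times stronger. Start both several logs above detection, and repeat both at a tenth of that density. Report total doses and drying times, since these will remain unequal. Finally, plot log survival time against log density. If the materials fall along one curve, density probably explains their ranking. If they separate at matched density, you have grounds to investigate another material effect.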